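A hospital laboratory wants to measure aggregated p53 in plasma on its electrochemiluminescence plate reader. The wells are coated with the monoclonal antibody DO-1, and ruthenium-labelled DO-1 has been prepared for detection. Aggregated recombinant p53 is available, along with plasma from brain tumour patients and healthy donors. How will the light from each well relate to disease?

Light requires two accessible DO-1 sites on one particle, which native p53 dimers and tetramers also provide. Thus, approximately,

signal = blank + a × aggregates + b × native oligomers.

If the last term dominates, as seems likely in plasma, the patient-to-control ratio approaches one. To shrink b, keep DO-1 capture and detect with PAb240, whose epitope appears upon unfolding, although unfolded monomers may then contribute.

Recombinant aggregates test only a and can favour the wrong detector. Therefore, compare both detectors on patient and donor plasma, choosing the one that separates them with donors near blank.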